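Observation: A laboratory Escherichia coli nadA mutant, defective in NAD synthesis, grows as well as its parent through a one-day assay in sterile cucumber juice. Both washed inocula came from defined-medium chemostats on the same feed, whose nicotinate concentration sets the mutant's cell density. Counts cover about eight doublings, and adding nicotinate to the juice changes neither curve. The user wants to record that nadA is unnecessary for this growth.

Assessment: The result can be taken at face value. Matching curves are suspect when a mutant arrives from a cofactor-rich culture and divides only a few times, since an internal surplus can then stand in for synthesis. These mutant cells came from a culture already limited by nicotinate, their NAD precursor. Eight doublings on reserves alone would require about 250 times the minimum content, which is implausible for such cells. No further depletion is called for.

Action: Work out log2(final count/initial count) for each replicate, and compare exponential growth rates and yields between strains. Include the supplemented cultures, which show that extra precursor gives no advantage. Check the identity of the recovered mutant as usual. Then record that nadA is dispensable in this juice over the measured interval, giving the chemostat conditions with the result.

Follow-up: The juice probably provides a precursor that enters NAD synthesis by salvage. Counts do not identify that compound, so analyze the juice if its identity matters.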